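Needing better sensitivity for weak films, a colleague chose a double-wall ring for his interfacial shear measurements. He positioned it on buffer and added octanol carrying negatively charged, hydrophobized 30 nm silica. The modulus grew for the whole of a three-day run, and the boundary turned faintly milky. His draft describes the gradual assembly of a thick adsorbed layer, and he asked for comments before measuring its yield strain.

The yield measurement should wait, because a ring, like a bicone, also senses material lying on the interface. These particles may be repelled by the usually negative boundary yet collect above it as water enters the octanol and aggregates them. A Stokes estimate for single particles gives false comfort, since aggregates fall much faster. Presaturating the oil could simply start the aggregation sooner.

The priority is to learn how settling depends on water. Using the trough's material and oil depth, he should leave four dispersions for three days: dry, partly wet, saturated, and dry over buffer. He should record haze and the mass concentration lost, Δc. The deposit in monolayers is roughly ΔcH/(0.6ρd), for oil depth H, particle density ρ and diameter d. If water drives losses, only early data from dried oil are usable. Existing evidence is limited, so his own samples must set the cutoff.

Adsorption needs separate support from pendant drop comparisons with a clean blank across several pH values. If tension is unchanged, his draft should report probable sediment and omit the film yield strain.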